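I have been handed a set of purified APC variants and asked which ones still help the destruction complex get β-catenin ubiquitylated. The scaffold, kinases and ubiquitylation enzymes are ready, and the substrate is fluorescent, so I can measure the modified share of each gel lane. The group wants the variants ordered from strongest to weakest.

AXIN1 with fully active kinases gets much of the β-catenin modified without any APC. If that share is half, even perfect APC can only double it, and my variants will bunch together. I therefore need slower phosphorylation, which hurts the APC-free reaction most. Every comparison tube gets about 5 µM of the GSK3 inhibitor CHIR-99021, then 5 mM ATP for 30 minutes. That should leave wild type around sixfold above baseline. The dose is only lightly tested, so I will titrate it with and without APC before ranking each variant's gain against wild type's.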